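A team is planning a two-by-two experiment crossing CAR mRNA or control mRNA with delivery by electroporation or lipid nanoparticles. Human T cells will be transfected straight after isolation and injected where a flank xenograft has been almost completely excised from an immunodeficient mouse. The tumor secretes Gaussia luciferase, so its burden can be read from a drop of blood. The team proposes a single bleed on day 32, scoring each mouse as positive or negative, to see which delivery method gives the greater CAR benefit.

**1. Why might all four groups look alike on day 32?**

Fresh human T cells placed beside so little tumor can clear it unaided, in perhaps eight to ten mice out of ten. With controls already negative, neither delivery method can show much benefit. Reading blood instead of images leaves this biology unchanged.

**2. How should sampling and analysis change?**

Take a baseline once reporter from the excised mass has cleared, and enroll mice with comparable residual signal. Collect small samples on days 2, 4, 6, and 8, since CAR activity should precede nonspecific regression. Make the change in log signal primary. Compare CAR with same-donor control cells within each delivery method, and test the interaction to compare those benefits. Day 32 becomes supporting information.

**3. What preliminary work is needed?**

These expectations rest on little data, and the timing comes from twice-dosed, expanded cells. Check assay sensitivity, variability, CAR persistence, and the start of control regression for each donor before fixing the window. Also consider expanding cells for about five days, which may bring background clearance down to around half.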